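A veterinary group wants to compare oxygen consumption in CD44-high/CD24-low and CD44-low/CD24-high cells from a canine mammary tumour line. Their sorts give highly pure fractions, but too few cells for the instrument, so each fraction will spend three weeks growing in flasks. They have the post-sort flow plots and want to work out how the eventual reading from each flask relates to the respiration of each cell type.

Let stem-like cells consume oxygen at rate S and non-stem cells at rate N. A flask with stem-like proportion p reads approximately pS + (1 − p)N per cell. If the second flask has proportion q, then:

Measured difference = (p − q)(S − N).

Both proportions belong to assay day. If p falls to one half while q stays near zero, half the difference disappears, however clean the sort.

Expansion must therefore keep both fractions alive and distinct. Serum-free mammosphere medium seems suitable, but it raises p in suspension mainly through non-stem cell death. With attached, transformed human mammary cells, it lowers p within two weeks as epithelial CD24-high progeny appear, and the non-stem culture dies.

The leading candidate is thus adherent culture in 1:1 DMEM:F12 plus 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, which can preserve both human phenotypes for roughly a month.

Findings elsewhere are inconsistent, and canine cells may differ. Compare both fractions' survival, markers and shape over 14 days in each candidate medium, then measure p and q weekly and at the assay.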